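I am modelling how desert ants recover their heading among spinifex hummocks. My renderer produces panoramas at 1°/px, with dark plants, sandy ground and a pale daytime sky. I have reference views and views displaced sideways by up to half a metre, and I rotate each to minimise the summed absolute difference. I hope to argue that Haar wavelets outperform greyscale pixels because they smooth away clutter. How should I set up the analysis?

First add a stronger pixel baseline. Export the renderer's sky mask, check that it excludes sand, and set those pixels to zero in both reference and displaced views. Keep all other intensities, and confirm that skyline contrast falls.

Your pale sky probably makes raw matching follow nearby hummock outlines, which shift quickly with displacement. Wavelet details already zero uniform sky. At your resolution, masking alone can take pixels from roughly worst to ahead of wavelets, so claim an advantage only if wavelets beat the masked version.

Next, run raw pixels, masked pixels, edges and first-level vertical Haar magnitudes at 0.5, 1, 2 and 4°/px, rendering afresh for the finest setting. Report the displacement where 10% of locations err by over 22.5°. Repeat with other thresholds, an obstruction, and 5° and 10° of pitch and roll.

I would expect any wavelet gain to come from fine detail in distant plants at 0.5°/px, which smoothing destroys. The evidence is narrow, so sum coefficient magnitudes by column to see which plants contribute.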